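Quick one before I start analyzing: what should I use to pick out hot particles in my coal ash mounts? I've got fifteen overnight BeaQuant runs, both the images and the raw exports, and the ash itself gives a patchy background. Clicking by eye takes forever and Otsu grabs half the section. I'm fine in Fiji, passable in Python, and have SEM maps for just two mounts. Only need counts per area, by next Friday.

Use Fiji's Find Maxima on a background-corrected image, run as a batch macro. Otsu fails because one global threshold mostly separates ash from resin.

Start with unscaled count images at one pixel size, around 20 to 50 µm, converted to 32-bit. Estimate the local background with a median filter whose radius is about five spot widths, binning first if most pixels are zero. Subtract it, blur with a sigma of 1 to 2 pixels, and run Find Maxima inside an outline of the section that excludes its edges.

Tune the prominence on one SEM-mapped mount, check it on the other, then freeze it. Expect some real spots to lack an SEM match, because the detector sees deeper. Divide counts by outlined area, and use the raw exports to trim all runs to the same duration, since longer runs reveal more particles.

If the brighter patches still produce false hits, switch to Python. Find candidates with scikit-image's blob_log, compare each one's raw counts with a surrounding ring, and start with a Poisson cutoff near one in a million. That is also better if background differs greatly between mounts.

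Either route can count discharges from dust or, in mounts thicker than about 100 µm, air pockets. Script a plot of each spot's counts over the untrimmed run. Particles are steady, dust usually fades, and pockets tend to rise for hours before levelling off. Report drifting spots, and those too faint to judge, separately.

Look over all fifteen overlays, and rerun with prominence 20% higher and lower to see whether the ranking holds. The Fiji route should take about a day, and the time check another.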